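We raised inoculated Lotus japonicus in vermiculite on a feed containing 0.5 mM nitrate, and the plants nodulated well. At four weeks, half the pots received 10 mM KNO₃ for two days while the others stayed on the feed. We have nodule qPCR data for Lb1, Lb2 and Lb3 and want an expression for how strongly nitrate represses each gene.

The natural calculation divides control expression C by treated expression T. But nitrate that permits nodulation can already repress leghemoglobin. If the feed removes a fraction f of nitrate-free expression Z, then C = Z(1 − f), so C/T = (Z/T)(1 − f). Losing half the baseline therefore halves the apparent repression.

To measure Z/T, regrow inoculated plants without nitrate, then give 0, 0.5 or 10 mM for two days. For each gene, f = 1 − (expression at 0.5 mM)/Z. Continuous feeding may act differently, so include your original regime before correcting old ratios.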